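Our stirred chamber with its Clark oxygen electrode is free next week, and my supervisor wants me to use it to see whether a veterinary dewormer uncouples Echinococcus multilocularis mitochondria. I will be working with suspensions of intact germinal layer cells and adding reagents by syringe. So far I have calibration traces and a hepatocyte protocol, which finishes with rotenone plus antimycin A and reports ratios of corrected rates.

Normally I would subtract the final slope from all the others, but that assumes the inhibitors stop mitochondrial respiration. Intact germinal layer cells can keep consuming oxygen unchanged, even though FCCP accelerates their respiration and depolarizes their mitochondria. My corrected rates could then be near zero or negative, and their ratios meaningless. Using an electrode would not rescue that arithmetic.

The evidence is one laboratory's Seahorse observation, with no known cause, so I need to check it in my chamber.

First, I will calibrate and measure drift in cell-free medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. The electrode consumes oxygen itself, so I need enough cells to stay well above that background, even after oligomycin.

Second, I will compare the inhibitor pair with vehicle and try the same stocks on mammalian cells. A distinct drop to a plateau in the parasite suspension permits the ordinary correction. No response means leaving out those inhibitors and their subtraction, and reporting the mitochondrial share as undetermined.

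Third, I will find FCCP's optimum, starting with 0.05–1.6 µM, and titrate the dewormer independently.

Fourth, using fresh suspension each time, I will record baseline, add 1.5 µM oligomycin, and then add dewormer, FCCP or matched DMSO. The steady slopes around that addition give **(rate after − rate before) / rate before**. Each run thus supplies its own reference. I will include both controls in at least three independent experiments and state all concentrations.

Fifth, I will look for lost membrane potential. Cells get an hour with 10 µM dewormer, FCCP or DMSO, then 30 minutes with 0.1 µM TMRE and a wash. I will measure integrated fluorescence per area for about 30 aggregates per condition. Weaker fluorescence alongside faster oxygen use would support uncoupling.

If we later permeabilize the cells, I must test the inhibitors afresh.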